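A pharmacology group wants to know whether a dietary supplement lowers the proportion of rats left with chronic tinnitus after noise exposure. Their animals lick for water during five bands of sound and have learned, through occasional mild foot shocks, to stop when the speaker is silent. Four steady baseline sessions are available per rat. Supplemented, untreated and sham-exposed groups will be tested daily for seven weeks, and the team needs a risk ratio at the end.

The telling detail is that a habit maintained by punishment must last through seven weeks of testing. Write silent licking schematically as L = B + T + E, where B is baseline, T is the tinnitus-like increase, and E is licking regained as suppression weakens.

L − B estimates T only when E is near zero. Removing shock raises E enough to carry even shams past the baseline cutoff. Both exposed groups then approach complete positivity, pulling their risk ratio toward one.

Limited punishment can hold E down without erasing T. Therefore, keep every group's final training schedule and current unchanged. Use the weakest one-second shock that interrupts spout contact, sparing the first two seconds of silence. Punish at most half of silent licks, up to two shocks per preceding band and ten per session.

Count rats whose licks per silent trial consistently exceed their baseline upper limit in any band through weeks five to seven. Divide the supplemented proportion by the untreated proportion. Stable shams support E ≈ 0, although apparent recovery could still include relearning.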